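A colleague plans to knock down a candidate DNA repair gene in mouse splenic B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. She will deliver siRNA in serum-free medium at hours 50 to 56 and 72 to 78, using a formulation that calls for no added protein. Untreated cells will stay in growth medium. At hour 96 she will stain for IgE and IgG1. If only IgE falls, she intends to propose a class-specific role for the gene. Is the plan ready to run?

The plan needs changing, because the delivery medium alone produces the pattern she is looking for. In this culture system, two 6-hour spells without serum reduce the percentage of IgE-positive cells even with both stimuli present. IgG1 barely moves, so it cannot vouch for the procedure. She should add steroid during delivery and put her controls through the same steps.

1. Grow the cells for the first 48 hours in serum medium with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Use 5 ng/mL and 0.5 µg/mL from then on.
2. Divide the cells between targeting and non-targeting siRNA.
3. At hour 50, wash both groups into serum-free delivery medium containing both stimuli and 100 ng/mL corticosterone.
4. At hour 56, wash them and return them to serum medium with the stimuli.
5. Repeat the delivery, with corticosterone, from hour 72 to hour 78, and wash the cells back into serum medium again.
6. At hour 96, compare the IgE-positive and IgG1-positive percentages of live B cells between the two siRNA groups.

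Dexamethasone at 100 ng/mL also works. Whichever she picks, both groups need the same dose, since these steroids raise IgE even in the presence of serum. If her formulation allowed protein, the choice would be 2% B-27, which contains corticosterone and restores IgE switching fully, but it brings albumin with it.

Why should so short a gap matter? Fetal bovine serum provides glucocorticoid activity, and glucocorticoids act directly on these B cells to support switching to IgE. Blocking their receptor lowers IgE and spares IgG1 even in serum. That cause is established and explains the choice of additive, though the loss and its rescue would justify the change on their own. She should run the knockdown with corticosterone in both delivery windows for both groups.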